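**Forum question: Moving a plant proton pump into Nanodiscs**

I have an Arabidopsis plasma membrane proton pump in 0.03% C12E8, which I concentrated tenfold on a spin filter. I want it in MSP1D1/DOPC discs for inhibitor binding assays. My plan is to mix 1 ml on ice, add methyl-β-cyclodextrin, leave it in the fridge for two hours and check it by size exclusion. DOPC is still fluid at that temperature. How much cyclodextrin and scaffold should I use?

**Best answer**

Change the temperature before adjusting any amounts. Assemble for 15 minutes at 30 °C and chill afterwards. With methyl-β-cyclodextrin (MβCD), even fluid DOPC gives fewer, less uniform discs in the cold, and you should not count on extra time to compensate. Cyclodextrin probably captures detergent faster than cold lipids can rearrange.

1. Add up the detergent. Spin filters retain C12E8 micelles, so your protein stock holds about 0.3%. Multiplying the percentage (w/v) by 18.6 gives 5.6 mM. Allow for dilution and include any detergent in the lipid stock.
2. Mix the components in glycerol-free buffer, starting with eight MSP1D1 per pump. Move toward sixteen if detergent reaches 0.5–1%. Extra scaffold helps recovery more than extra MβCD, although it makes more empty discs.
3. Titrate DOPC upward from zero in 100 µl trials, because the pump may bring enough lipid of its own.
4. Prewarm each mixture for 5 minutes at 30 °C.
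5. Add one mole of MβCD per mole of detergent, all at once, and mix immediately. An excess can strip lipid.
6. Hold at 30 °C for 10 minutes for trials, or 15 minutes for the full millilitre.
7. Spin at 100,000 × g for 20 minutes at 4 °C, then run a cold, detergent-free size-exclusion column.

Look for a tall, narrow peak at 280 nm, with pump and scaffold eluting together ahead of empty discs. Use absorbance because scaffold fluorescence changes with temperature and detergent.

The temperature evidence comes from empty discs, so the benefit for your pump is uncertain in size. To check that it tolerates warming, resolubilise some discs with detergent and substrate, and compare turnover per enzyme with the starting material. If activity falls, choose the lowest temperature that preserves it while still giving a sharp peak.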